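Three hours in chloroquine can leave dendritic cells with fewer MHC-I molecules, which hold peptides out for T cells to inspect. Add plenty of ready-made peptide, however, and T cells respond as usual, probably because stimulation still exceeds what they need. In general, a strong input can disguise a weakened system.

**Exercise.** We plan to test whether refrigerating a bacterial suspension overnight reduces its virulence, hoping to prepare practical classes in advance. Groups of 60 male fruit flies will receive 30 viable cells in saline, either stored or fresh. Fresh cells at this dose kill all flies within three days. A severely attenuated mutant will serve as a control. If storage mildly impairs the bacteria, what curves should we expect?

**Solution.** This input also suffices for a complete response, so a partial loss may have little effect. The inoculum corresponds to the peptide, bacterial fitness to MHC-I, and death to T cell activation. The stored and fresh curves may well overlap while the control separates clearly, tempting us to call storage harmless.

Mildly attenuated mutants can behave in just this way at 30 cells, probably because they still outmatch the fly's defences. Detecting a severe defect therefore does not validate the negative result. To see whether storage damage is hidden too, add a dose at which fresh cells kill 90–95%, starting near 10 cells. Match viable counts by plating, observe for four days, and compare by log-rank test. Impaired bacteria should then kill later and leave more survivors.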